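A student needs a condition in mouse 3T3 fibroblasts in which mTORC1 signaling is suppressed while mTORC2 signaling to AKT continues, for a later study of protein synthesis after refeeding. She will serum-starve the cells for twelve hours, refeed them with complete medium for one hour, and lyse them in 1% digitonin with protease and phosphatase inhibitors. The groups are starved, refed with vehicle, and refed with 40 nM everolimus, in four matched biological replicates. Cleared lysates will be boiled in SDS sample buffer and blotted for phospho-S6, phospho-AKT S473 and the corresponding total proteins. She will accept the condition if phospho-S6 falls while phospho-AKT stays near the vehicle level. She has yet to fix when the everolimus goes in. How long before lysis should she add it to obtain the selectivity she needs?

Everolimus reaches the two mTOR complexes on different timescales. It binds FKBP12, and that pair docks on mTORC1 and inhibits signaling to S6 kinase within minutes. In assembled mTORC2, the docking site is obstructed by Rictor and its partners. The drug can still capture newly made mTOR before assembly, however, so mTORC2 may dwindle over many hours as old complexes turn over. Selectivity therefore depends on keeping exposure short.

Consider what that means for her options. Adding the drug when starvation begins would give thirteen hours of exposure, enough to risk losing some mTORC2, with no real benefit. Adding it shortly before lysis would let mTORC1 run through most of the refeeding hour, spoiling the condition for a study of protein synthesis. Adding it with the complete medium would probably work, but drug entry would be racing the stimulus. A brief pretreatment avoids that race, and 40 nM should be ample.

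Could the lysis mislead her? Detergent choice matters when we want to recover intact mTOR complexes, but she is measuring phosphorylation that occurred in living cells. Digitonin releases cytoplasmic AKT and ribosomes, the inhibitors preserve their phosphates, and everything is then boiled in SDS. Her total protein blots account for differences in recovery, while the starved group shows whether refeeding stimulated the pathways at all.

She might see phospho-AKT rise somewhat, because inhibiting S6 kinase relieves negative feedback on upstream signaling. That would be consistent with working mTORC2, and a short exposure should keep the rise modest. The one caution for her later study is that everolimus inhibits 4E-BP1 phosphorylation only partly, so losing phospho-S6 does not mean that all mTORC1 control of translation has stopped.

She should add everolimus ninety minutes before lysis, which is thirty minutes before refeeding, and include it at 40 nM in the refeeding medium, treating the vehicle group on the same schedule. We can be quite confident that phospho-S6 will fall sharply while signaling to AKT continues.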